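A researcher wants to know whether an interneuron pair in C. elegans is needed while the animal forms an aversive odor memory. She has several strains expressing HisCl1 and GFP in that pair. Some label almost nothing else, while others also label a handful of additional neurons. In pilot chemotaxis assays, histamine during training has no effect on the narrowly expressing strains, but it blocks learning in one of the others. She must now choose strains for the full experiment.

**Question 1. Which strain should anchor the work, and why?**

She should build on the broader strain that loses learning. Choosing only the cleanest strain risks a false negative, because neurons left active may compensate for the silenced pair. AIA in aversive butanone learning is the precedent, although other cells and odors need their own test. She should record how often each neuron is labeled in each strain, confirm reliable expression in her candidate, and retain the narrow strains for comparison.

**Question 2. How can she link that strain's defect to her candidate?**

She first confirms the defect. Food-deprived animals spend 90 minutes in buffer with or without odor (1 mM for butanone), each with or without 10 mM histamine. After three washes, they are tested on histamine-free plates. She looks for an odor-by-histamine interaction in a two-way ANOVA, with normal learning off the drug and normal attraction after the drug alone.

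The essential move is then to give the candidate its activity back. She injects equal concentrations of sense and antisense HisCl1 plasmids under a second promoter that overlaps the first in that cell, such as long ins-1 for AIA. Recovery of learning on histamine implicates the spared cell. She can spare other labeled cells in turn. Because knockdown can spread, she also targets GFP with the same promoters and verifies that only the intended cells dim, remembering that faint cells are difficult to score.

**Question 3. What completes the case, and what may she claim?**

She retests the narrow drivers individually and together, disregarding combinations that impair learning without histamine. She also tries chronic silencing with unc-103(gf), which cannot reveal when activity matters and may act in undetected cells. Rescue in the broad strain, alongside normal learning in the narrow ones, suggests that her candidate works redundantly within a circuit. It neither identifies the partners nor excludes weaker silencing by the narrow drivers.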